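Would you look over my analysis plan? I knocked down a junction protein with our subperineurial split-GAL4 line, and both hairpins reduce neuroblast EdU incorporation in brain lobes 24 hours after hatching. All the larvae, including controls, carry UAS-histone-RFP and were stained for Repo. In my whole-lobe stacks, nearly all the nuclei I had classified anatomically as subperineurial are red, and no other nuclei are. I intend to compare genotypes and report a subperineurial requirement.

Go ahead with that comparison. A subtype claim becomes doubtful when it rests on a driver's reputation, since the line may reach additional cells at the age and site being tested. Your red nuclei already show that expression in these very lobes is confined to the intended glia, so another reporter cross would add nothing. Score the fraction of EdU-positive neuroblasts blind to genotype, treat each larva as one replicate, and compare each hairpin with its controls. Report the effect sizes and confidence intervals alongside your subperineurial conclusion.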